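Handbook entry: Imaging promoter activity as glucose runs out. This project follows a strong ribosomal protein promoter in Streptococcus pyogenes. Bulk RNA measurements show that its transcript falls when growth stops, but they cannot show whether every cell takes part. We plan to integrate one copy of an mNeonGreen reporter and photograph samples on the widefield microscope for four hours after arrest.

A single chromosomal copy in S. pyogenes leaves little brightness to spare. Untagged mNeonGreen lingers after shutdown, but ASV, the customary ssrA degradation tag, makes cells almost invisible.

1. Fuse codon-optimized mNeonGreen to the species' full ssrA tag, changing its last three residues to LDD. Although often considered stable, this variant loses about half its signal in three hours while keeping cells visible.
2. Integrate untagged and promoterless controls at the same site, because location affects expression.
3. Use RPMI-based defined medium to reduce background. Starting at 100× and 300 ms, confirm that growing cells clearly outshine the promoterless control.
4. Give a susceptible exponential culture 100 µg/mL spectinomycin, alongside a water control. Calculate k = −ln(F(t)/F(0))/t from background-subtracted fluorescence, and half-life = ln(2)/k. This check matters because the guidance rests on one strain and promoter.
5. Image during growth, at arrest and hourly afterward. Expect silent cells to dim without disappearing.
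6. Repeat the block at arrest, since decay may change. Compare treated and untreated distributions before calling bright cells active.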